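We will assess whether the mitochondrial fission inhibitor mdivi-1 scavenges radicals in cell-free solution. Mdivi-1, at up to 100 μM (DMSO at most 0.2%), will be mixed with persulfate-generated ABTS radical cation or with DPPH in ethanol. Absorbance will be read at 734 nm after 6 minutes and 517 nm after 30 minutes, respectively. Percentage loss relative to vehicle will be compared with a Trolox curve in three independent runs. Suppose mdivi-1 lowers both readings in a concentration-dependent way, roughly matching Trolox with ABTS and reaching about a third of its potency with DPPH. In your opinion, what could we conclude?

Let's first ask whether anything else in the well absorbs. Mdivi-1 absorbs mainly in the ultraviolet, and DMSO and ethanol are transparent at 517 and 734 nm. Any added colour, or haze from poorly dissolved compound, would raise the readings and hide scavenging, so it cannot explain a loss.

Could the other ingredients do the bleaching? DMSO scavenges hydroxyl radicals, but at 0.2% it does little to these stable radicals. Our vehicle comparison also covers fading from solvent, light and the vessel. Leftover persulfate could oxidise some mdivi-1, but we are measuring loss of preformed radical, and the DPPH assay contains no persulfate. Meanwhile, mdivi-1 has a thioamide-like group that can tautomerise to a thiol, giving us a plausible electron or hydrogen donor. The weaker DPPH response fits that radical's more hindered centre and different reaction kinetics.

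We can conclude that mdivi-1 directly scavenges both radicals in cell-free solution, about as well as Trolox with ABTS and a third as well with DPPH at these reading times. This activity needs no Drp1 or mitochondria. Whether it removes biological radicals fast enough to matter in cells is a separate question.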